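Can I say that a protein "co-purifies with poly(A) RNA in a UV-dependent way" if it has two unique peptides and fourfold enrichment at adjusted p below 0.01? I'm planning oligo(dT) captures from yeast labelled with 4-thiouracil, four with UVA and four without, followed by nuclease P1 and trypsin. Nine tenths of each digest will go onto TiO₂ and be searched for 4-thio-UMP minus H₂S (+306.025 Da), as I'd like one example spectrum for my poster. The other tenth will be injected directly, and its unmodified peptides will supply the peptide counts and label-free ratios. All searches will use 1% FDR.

Consider a protein sitting on a thiouracil-containing mRNA when the lamp comes on. If it crosslinks, it follows the poly(A) tail onto the beads and stays through the washes. Its counterpart in unirradiated yeast has no covalent tether and is more readily lost. A protein that merely sticks to beads should appear in both sets, and because both are labelled, effects of thiouracil itself are shared. Stray light might crosslink a little in the controls, but that would shrink the enrichment.

What happens during digestion? Nuclease P1 trims the RNA to a small remnant on the crosslinked peptide, while trypsin releases the rest of the protein as ordinary peptides. Losing one peptide to modification usually leaves plenty for identification. Your direct tenth is removed before TiO₂, so its ratios do not depend on how well anything binds that resin. The smaller load may miss scarce proteins, which shortens the list without undermining those that pass.

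The tethered peptide in the other nine tenths has a harder journey. Does it arrive with the mass you expect? P1 leaves a 5′ phosphate, which suits TiO₂, and 4-thio-UMP at 340.013 Da minus H₂S at 33.988 Da gives 306.025 Da. Longer remnants or awkward fragmentation could make it escape the search. That puts only the example spectrum at risk, since none of your protein calls relies on finding an adduct.

Could a protein qualify without touching RNA? It might ride along with a crosslinked partner, or be attached to another RNA that accompanies the poly(A) material. That would matter if you claimed direct mRNA binding or a contact site. Such a passenger still co-purifies in a UV-dependent way, which is all your sentence says.

As for chance calls, two unique peptides at 1% FDR give reasonable support for identity, and fourfold enrichment at adjusted p below 0.01, with four captures per condition, supports a substantial, reproducible difference.

Yes, you can use that wording for proteins meeting your criteria, and you can run the experiment as planned.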